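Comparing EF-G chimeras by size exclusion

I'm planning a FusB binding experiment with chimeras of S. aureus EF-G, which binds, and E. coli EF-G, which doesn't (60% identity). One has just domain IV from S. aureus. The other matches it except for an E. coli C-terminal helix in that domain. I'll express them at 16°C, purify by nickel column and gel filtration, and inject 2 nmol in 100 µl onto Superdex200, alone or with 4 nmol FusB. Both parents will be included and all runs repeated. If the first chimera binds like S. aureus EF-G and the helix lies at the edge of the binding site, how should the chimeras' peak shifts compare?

FusB adds about 25 kDa to an EF-G of about 77 kDa, so a stable complex elutes modestly earlier than EF-G alone. You are loading 20 µM EF-G and 40 µM FusB, which will saturate a tight site. A weaker complex dissociates as it is diluted and separated from free FusB, giving an intermediate or trailing peak.

A partly misfolded helix-swapped chimera could also reduce the shift, but a substantial fraction would have to be inactive while remaining soluble and eluting as a normal monomer. That is unlikely here. The swap puts a homologous helix into a conserved fold, expression at 16°C favours folding, and preparative gel filtration removes aggregates. Your run without FusB would also reveal a grossly abnormal protein.

A helix at the edge of the site should supply some contacts, while the rest of the S. aureus domain IV surface remains available. Replacing it should therefore weaken binding without abolishing it, although a very small loss of affinity could go unseen at these concentrations.

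Expect the domain IV chimera to shift as fully as S. aureus EF-G, and E. coli EF-G not to move. **The helix-swapped chimera should most likely show a smaller shift than the first chimera, falling between the two parents**, with less FusB travelling in its peak.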